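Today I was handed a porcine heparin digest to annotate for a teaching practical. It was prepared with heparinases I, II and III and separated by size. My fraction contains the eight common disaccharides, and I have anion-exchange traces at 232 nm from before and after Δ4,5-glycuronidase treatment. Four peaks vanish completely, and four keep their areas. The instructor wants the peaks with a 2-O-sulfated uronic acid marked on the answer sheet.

These traces arise because heparinases leave a double bond in the terminal uronic acid, which absorbs near 232 nm. Glycuronidase removes that residue and its absorbance, unless a 2-O-sulfate blocks the reaction.

Could anything else explain the survivors? I would worry if they were 3-O-sulfated tetrasaccharides, since those often resist even with a free 2-OH and need a direct test with Δ4,5 2-O-sulfatase. My fraction, though, holds only the common disaccharides. None has a 3-O-sulfate, and the four without a 2-O-sulfate are ordinary substrates for this enzyme. Their complete disappearance shows that the incubation was sufficient, and four survivors is exactly what this set should leave.

I can therefore use the usual reading. I will mark the four persistent peaks as 2-O-sulfated and the four lost peaks as having a free 2-OH. Then I will name each one by its retention time against our routine disaccharide standard mixture and send the instructor the overlaid traces. No further enzyme treatment is needed.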